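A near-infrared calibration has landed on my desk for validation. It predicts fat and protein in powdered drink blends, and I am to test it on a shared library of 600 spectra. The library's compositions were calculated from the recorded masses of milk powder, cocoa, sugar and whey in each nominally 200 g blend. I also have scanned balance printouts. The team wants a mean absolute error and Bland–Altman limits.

These compositions are only as good as the masses someone typed. If 15.0 g of whey became 1500 g, the calculated protein would be far too high, though still a possible percentage. Scoring straight away would charge that to the spectrometer. The limits would suffer most, since a standard deviation squares the big misses.

So I'll go through the formulations before generating predictions. I'll check the range of each target, compare every powder's mass with its usual dose, and see whether the components reach the stated batch weight. Anything suspicious gets checked against its printout. Where that establishes the right mass, I'll enter it and recalculate the whole composition. Unusual but real blends remain, broken records I cannot recover leave the corrected set, and each decision gets logged.

Then I'll take d = predicted − reference and compute mean(|d|) and mean(d) ± 1.96 × SD(d) for both the library's values and mine. The team gets both, with a tally of corrections and exclusions. I can't know the size of the effect beforehand, and if every record holds up, one set of scores will do.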